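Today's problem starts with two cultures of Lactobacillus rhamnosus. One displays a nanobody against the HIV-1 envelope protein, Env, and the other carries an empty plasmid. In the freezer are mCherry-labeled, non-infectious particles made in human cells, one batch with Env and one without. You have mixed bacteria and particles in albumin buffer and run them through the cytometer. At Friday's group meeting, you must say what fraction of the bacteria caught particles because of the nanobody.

Most of you would first subtract the Env-deleted reading, and add more albumin if it looked high. But think about what remains when Env is gone. The membrane is still covered in glycoproteins from the producer cell. These probably bind bacterial lectins, and albumin does not compete for sugar-binding sites. Env-deleted particles can actually stick more than Env-bearing ones, so you subtract too much.

Give those lectins something else to bind. Put 50 mM methyl-α-D-mannopyranoside in PBS with 2% BSA, for samples and controls alike. Match your stocks by p24, incubate each with each strain for four to five hours at 4°C, then wash, fix and count. Expect Env-deleted binding to drop to about a fifth while capture barely moves.

The mechanism is inferred and strains may differ, so include sugar-free tubes the first time. On Friday, show all four combinations, and quote display minus empty vector with Env-bearing particles. You still need that control, because sugar can raise it slightly. Leave the sugar out if your binder recognizes mannose.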